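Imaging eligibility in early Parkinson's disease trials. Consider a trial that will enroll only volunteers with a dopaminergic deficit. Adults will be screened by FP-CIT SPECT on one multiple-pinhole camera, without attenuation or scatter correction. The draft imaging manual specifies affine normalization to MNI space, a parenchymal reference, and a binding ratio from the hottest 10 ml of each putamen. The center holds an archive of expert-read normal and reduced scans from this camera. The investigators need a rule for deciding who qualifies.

An eligibility rule should treat the same deficit alike in every volunteer. A ratio taken from a fixed hottest volume falls short of this, since it runs higher in smaller heads. Near the threshold, a small-headed volunteer with real loss may be turned away, while a large-headed volunteer without it may be enrolled. The trial then loses suitable participants and admits some who lack the condition being treated.

The manual should make the averaged volume depend on how much each head is enlarged during registration. Archive and screening scans are processed in the same way.

1. Map the image to MNI space by a 12-parameter affine transformation, and resample to 2 mm voxels.
2. Obtain DET = |det(A[:3,:3])| from the native-to-template matrix A, expressed in millimeters and free of voxel-size scaling. DET is greater for smaller heads, typically near 1.4 and ranging from about 0.9 to 2.0.
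3. Define reference uptake as the 75th percentile of the parenchyma outside the striata, thalamus, brainstem and cerebellum.
4. Place a mask of about 57 ml over each putamen, and take the mean of its N = round(1,250 × DET^0.6) hottest voxels.
5. Convert each mean to a specific binding ratio, SBR = (mean / reference uptake) − 1. The lower of the two is the screening value.

This removes slightly more than half of the dependence on head size and separates normal from reduced values more clearly. Agreement with expert readers improves modestly. More deficits are detected, at the price of slightly lower specificity.

The threshold must be derived afresh. Although normal SBR falls by roughly 10%, the best dividing line need not fall by the same amount. Reprocess the archive, establish new normal limits, and choose the cutoff that gives the balance of sensitivity and specificity the trial requires. Write that cutoff and the voxel formula into the manual before screening opens, and accept as eligible on imaging those volunteers whose lower putamen SBR falls below it.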